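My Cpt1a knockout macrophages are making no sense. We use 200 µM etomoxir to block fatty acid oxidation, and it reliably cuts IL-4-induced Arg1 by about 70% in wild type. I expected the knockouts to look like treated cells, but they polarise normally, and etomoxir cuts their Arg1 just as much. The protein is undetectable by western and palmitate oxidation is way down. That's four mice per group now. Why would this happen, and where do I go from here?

Your knockouts are probably right, and etomoxir is suppressing Arg1 off-target. Low micromolar concentrations are enough to inhibit CPT1. IL-4 polarisation survives loss of Cpt1a or Cpt2, yet is still blocked by 200 µM etomoxir.

There are two main explanations:

- The likelier is depletion of free coenzyme A as the drug is converted to etomoxiryl-CoA. If so, adding CoA to the medium should rescue polarisation.
- High doses also inhibit complex I and the adenine nucleotide translocase. This would show as reduced ADP-stimulated respiration on pyruvate and malate in permeabilised knockout cells.

I would run 0, 1, 3, 10, 50 and 200 µM etomoxir in both genotypes, measuring palmitate oxidation and Arg1, Mrc1 and Retnla after 24 hours of IL-4. Add a 200 µM arm with about 500 µM CoA, and check viability. Expect wild-type oxidation to bottom out at around 3 to 10 µM, with Arg1 falling only at much higher doses in both genotypes. Keep serum and BSA matched between assays, since they affect the free drug concentration.

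If CoA fails to rescue, do the respiration test. Either way, use the lowest dose that blocks oxidation from now on, and revisit conclusions that rested on 200 µM. Your data already argue that this response doesn't need CPT1A.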